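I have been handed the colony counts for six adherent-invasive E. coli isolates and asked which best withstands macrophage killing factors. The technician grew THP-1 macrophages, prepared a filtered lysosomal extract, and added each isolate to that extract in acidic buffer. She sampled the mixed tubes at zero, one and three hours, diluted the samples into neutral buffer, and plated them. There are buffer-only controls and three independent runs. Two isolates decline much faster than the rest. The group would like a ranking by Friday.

Before I call a falling count killing, I should ask where else the bacteria could have gone. With these organisms and THP-1 cells, I think of gentamicin protection, where bacteria that exit macrophages alive die in the medium and are scored as cleared. The host cells can look healthy in bulk while this happens. For data of that kind, I would want supernatant and lysate counts after roughly two antibiotic-free hours, plus a check that each isolate does not divide in that time.

But these bacteria were in filtered extract. There are no cells to leave, and each sample represents the entire mixed tube. Release cannot contribute to the decline, so I will treat this as an ordinary time-kill experiment.

First, I will convert the countable plates to colony-forming units per milliliter, multiplying colonies by the dilution factor and dividing by the volume plated. Blank plates will be entered as below the detection limit.

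Second, I will confirm that starting densities and growth phases were comparable, and that all isolates within a run received the same extract batch.

Third, I will calculate log reduction as log10(N0/Nt), where N0 is the starting count and Nt is the later count.

Fourth, I will subtract the log reduction in the matching buffer-only tube. This deserves the most care, since the two fast decliners might simply tolerate acid poorly. I will show the buffer curves as well.

Fifth, I will average the corrected three-hour reductions across runs and rank from smallest to largest, displaying each run's value. The one-hour samples may separate isolates that are undetectable by three hours.

The isolate with the smallest corrected reduction goes first, with ties where variation between runs obscures the order. I will describe the result as resistance to macrophage lysosomal extract, which is what was measured. The existing plates are enough for Friday.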